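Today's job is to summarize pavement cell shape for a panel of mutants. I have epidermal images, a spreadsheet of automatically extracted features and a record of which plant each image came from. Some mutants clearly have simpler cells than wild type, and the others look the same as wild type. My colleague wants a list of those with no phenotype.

Before listing any, I need to know what never reached the spreadsheet. Segmentation can drop large, intricate cells, concealing gains in lobing while leaving losses obvious. Evidence for that is sparse, so I will check here. Working blind, I will hand-outline every whole, focused cell touching each image's diagonal, measure area, circularity and solidity, and compare the cells the software found with those it missed. If they differ, I will use my outlines. A mutant makes the list only when their confidence intervals, calculated across plants, exclude a meaningful change.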